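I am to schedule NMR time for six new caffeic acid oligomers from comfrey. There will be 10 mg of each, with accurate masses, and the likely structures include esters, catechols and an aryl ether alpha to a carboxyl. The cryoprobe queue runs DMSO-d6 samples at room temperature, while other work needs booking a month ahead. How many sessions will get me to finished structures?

Sensitivity would be the obvious worry, but 10 mg is ample on a cryoprobe.

Booking only one session, though, assumes that every nucleus shows itself on the first attempt. Flexible molecules can shuffle between shapes at rates that wash out a few resonances and spare the rest. That probably explains the aromatic and oxymethine signals that go missing from some salvianolic-type acids in DMSO-d6. My compounds may share their ether linkage, so I suspect the same risk. I could draw rings with too many substituents, or wait a month to resolve them.

I'll book two sessions and treat the initial C–H counts as minimum values. In the first, I'll balance each count against the formula, allowing for exchangeable protons. Any tube that falls short gets a few microlitres of D2O and a recount that includes emerging peaks. The second is for HSQC and HMBC near 328 K on samples still lacking signals, and their ring assignments will wait until then.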